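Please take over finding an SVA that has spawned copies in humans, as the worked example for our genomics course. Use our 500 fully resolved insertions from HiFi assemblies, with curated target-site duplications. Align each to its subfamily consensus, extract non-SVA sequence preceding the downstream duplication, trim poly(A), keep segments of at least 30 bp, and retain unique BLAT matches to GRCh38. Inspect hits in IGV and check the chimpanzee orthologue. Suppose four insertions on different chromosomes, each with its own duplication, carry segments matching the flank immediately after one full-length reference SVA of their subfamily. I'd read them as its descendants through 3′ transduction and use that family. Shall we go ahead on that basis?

The main thing to establish is whether the shared sequence travelled with an SVA transcript and identifies where that transcript began. Segmental duplication or recombination could also copy an SVA with its flank, but those routes should preserve the original junctions. Four insertions on different chromosomes, each with its own target-site duplication enclosing the extra sequence, point strongly to separate retrotransposition events. HiFi assemblies and curated boundaries make chimeric joins an unlikely explanation.

The processing could introduce its own errors. Consensus alignment can leave divergent SVA sequence looking like flank, and residual poly(A) can produce spurious matches, but neither should place four segments uniquely beside the same full-length element of the right subfamily. BLAT can miss alternative matches for segments near 30 bp, though agreement on that particular position and your IGV inspection make this a small concern. Trimming and the uniqueness filter will discard some real transductions, which costs little when you need only one example.

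The reference SVA could also be a sibling that inherited the same tag from another source. In that case, the tag should occur both beside it and at the original locus, even if the original SVA were absent from GRCh38. A unique match argues against this, and the chimpanzee orthologue will show whether the flank is native to the site. Finally, some of the four could have arisen through an intermediate copy carrying the tag. They would still be descendants of that locus, so your wording holds, and it does not require the reference allele to remain active today.

I would go ahead as planned and use that family. If the matches and inspections turn out as you describe, I would be highly confident that the four insertions descend from that SVA locus through 3′ transduction, with only a small risk of a misassigned source.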